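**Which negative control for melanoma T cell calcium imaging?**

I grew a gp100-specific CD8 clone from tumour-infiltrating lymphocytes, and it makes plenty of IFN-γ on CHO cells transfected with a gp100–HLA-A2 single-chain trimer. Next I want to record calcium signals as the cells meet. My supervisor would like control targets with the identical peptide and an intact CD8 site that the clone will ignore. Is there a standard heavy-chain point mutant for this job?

**Best answer**

Most people reach for K66A because it is a published TCR hotspot, but hotspots found with one peptide often fail with another, leaving enough recognition to activate a clone. It can also reduce trimer levels on the surface, even with the peptide linked on. You could end up filming weak agonism at the wrong ligand density.

Try V152E instead, using mature heavy-chain numbering. Make it in your gp100 construct, alongside other helix mutants if you can, and transfect transiently. After about three hours with the clone, look for CD107a, IFN-γ and TNF all at untransfected levels. Reconfirm with stable, high-expressing cells that match your wild-type targets.

To test the CD8 side, move the mutation into a nonstimulatory trimer and check that it boosts responses to a trace of wild-type agonist on the same cell.

V152E has only a short track record, and it concerns activation rather than binding. Compare your calcium traces against untransfected targets too before calling it silent.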